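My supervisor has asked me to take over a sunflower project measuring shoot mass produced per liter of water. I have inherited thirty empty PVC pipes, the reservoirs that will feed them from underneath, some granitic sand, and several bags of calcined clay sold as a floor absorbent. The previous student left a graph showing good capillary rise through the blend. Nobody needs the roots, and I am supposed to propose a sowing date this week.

That graph tells me only that water moves. This absorbent could still cause leaf necrosis or kill plants early, so my schedule must allow for growing some sunflowers to maturity in it first. I also need open-ended polyethylene sleeves in every pipe, although I am keeping only shoots, because soybean grown this way without them can be stunted and shallow-rooted. I cannot assume sunflower behaves the same. I will therefore replicate sleeved and unsleeved pipes in the pilot, measure shoot mass and root depth, and keep the sleeves unless growth is clearly equivalent.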